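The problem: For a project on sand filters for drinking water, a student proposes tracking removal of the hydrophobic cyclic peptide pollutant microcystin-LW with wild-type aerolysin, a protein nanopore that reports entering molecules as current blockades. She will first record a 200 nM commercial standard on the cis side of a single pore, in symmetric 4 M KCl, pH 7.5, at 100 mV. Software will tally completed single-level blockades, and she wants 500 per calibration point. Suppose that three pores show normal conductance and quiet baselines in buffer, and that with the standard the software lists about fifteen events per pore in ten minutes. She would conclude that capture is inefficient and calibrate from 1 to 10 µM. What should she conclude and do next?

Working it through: Fifteen events in ten minutes is one listed event every forty seconds. That measures capture only if the pore is open for most of those seconds and the software counts most entries. Neither has been shown.

Faulty pores are an unlikely explanation, since three have normal conductance and quiet baselines. Solvent from the standard should be too dilute to matter if the stock was reasonably concentrated. Slow capture remains possible, because a bulky, weakly charged ring must enter a narrow channel under heavy electrostatic screening.

However, 4 M KCl does more than carry current. It strengthens hydrophobic association, which could drive this peptide onto chamber walls and lipid, or hold it in the pore once captured. Surface losses would leave long stretches of open current. Retention would leave blockades lasting seconds or longer, perhaps shifting between levels as the ring reorients. Software that accepts only completed single-level events would omit both multilevel blockades and any that never clear. Even fifteen accepted events lasting thirty seconds each would occupy three quarters of the recording. Buffer baselines cannot exclude this, because they contain no peptide.

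The same tally therefore fits a mostly empty pore or a mostly occupied one. In the second case, moving to 1 to 10 µM would shorten only the waiting intervals, flattening the calibration and encouraging clogging. Retention is a serious risk for this molecule in this electrolyte, although the count alone cannot establish it.

She should conclude nothing yet about capture efficiency, and should next inspect the existing raw traces, measuring the fraction of time at the original open current and counting every entry per unit of open time. If long blockades dominate, she should stay at or below 200 nM, clear the pore with brief automatic voltage reversals, and calibrate on the waiting time from reopening to the next capture. Only a trace that is mostly open, with few uncounted entries, would justify the higher concentrations.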